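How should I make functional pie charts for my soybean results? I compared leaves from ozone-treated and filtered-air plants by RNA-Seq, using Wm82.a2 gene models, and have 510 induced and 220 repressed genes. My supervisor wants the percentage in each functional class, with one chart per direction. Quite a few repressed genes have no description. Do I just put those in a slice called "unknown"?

Find out what they are first, because they affect every percentage. Wm82.a2 gives gene identifiers to dozens of ribosomal DNA segments. Unequal rRNA carryover can push them all one way, through significance, fold-change and abundance filters. They could be a quarter or more of one chart, although the evidence on size is thin and your list might contain none.

Search all the transcripts, including those with descriptions, against nuclear and organellar rRNAs. Flag matches of about 90% identity over 100 bases and examine borderline cases. Ribosomal protein genes encode real mRNAs and keep their own slice.

State both list sizes with and without the flagged models. Then calculate each slice as 100 × unflagged genes in the class / all unflagged genes in that direction. If you have the counts, remove the flagged rows, renormalize and retest before drawing anything.

Finally, plot each library's share of rRNA reads by treatment and extraction batch. A lower share in the ozone libraries would account for a repressed block, without showing that ozone caused it.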